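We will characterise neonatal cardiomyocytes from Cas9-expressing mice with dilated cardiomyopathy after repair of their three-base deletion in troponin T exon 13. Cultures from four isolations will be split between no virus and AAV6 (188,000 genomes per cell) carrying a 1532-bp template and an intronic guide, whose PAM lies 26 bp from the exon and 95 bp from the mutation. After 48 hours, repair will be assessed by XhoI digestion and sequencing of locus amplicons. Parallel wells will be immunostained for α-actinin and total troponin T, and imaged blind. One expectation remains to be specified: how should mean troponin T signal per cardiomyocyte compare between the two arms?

The intended repair restores one amino acid to a protein that the mutant cells already make and assemble into sarcomeres. An antibody to total troponin T should detect both forms, provided its epitope does not span that residue, so correction itself should neither add nor remove signal.

The guide and Cas9 also produce error-prone repair, and deletions might reach the exon or disrupt its splicing. The cut lies roughly 23 to 29 bp from the exon, depending on guide orientation, whereas most indels span only a few bases. Larger deletions and vector insertions will occur in a minority of alleles, and smaller changes could matter if the cut sits on a branch point. However, troponin T turns over with a half-life of several days, and the virus needs much of the first day to express the guide. As a rough estimate, even if a fifth of alleles were silenced at 24 hours, only about 4% of the protein would be lost by fixation. Existing messenger RNA would buffer that further. A clear fall would require most alleles to be disabled very early, which is unlikely.

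The remaining treatment differences are the capsid, vector DNA and virus buffer. These could stress cells or alter their spreading, but this AAV6 dose is within the usual range for cultured cardiomyocytes, and the short genomic template is not a troponin expression cassette. Substantial cell shrinkage or sarcomere loss would be needed to shift the mean and would be evident in the α-actinin channel. Coating, fixation and permeabilisation are shared between arms, with no reason to treat the two protein forms differently.

Mean troponin T signal per α-actinin-positive cardiomyocyte should therefore be essentially the same in both arms, with a treated-to-untreated ratio near 1. This would indicate preserved protein abundance at 48 hours, while XhoI digestion and sequencing supply the evidence of repair.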